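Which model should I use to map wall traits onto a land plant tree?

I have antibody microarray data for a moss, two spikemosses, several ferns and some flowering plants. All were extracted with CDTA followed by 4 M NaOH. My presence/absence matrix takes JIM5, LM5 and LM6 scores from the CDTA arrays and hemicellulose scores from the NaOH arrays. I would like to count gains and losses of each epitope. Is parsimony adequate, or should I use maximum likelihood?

Probe your NaOH extracts with all three pectin antibodies and rescore the matrix before fitting either model. Spikemosses release homogalacturonan, galactan and arabinan epitopes mainly in NaOH. With CDTA scores alone, either model could turn a difference in extractability into an evolutionary loss.

Include JIM5, which can still detect homogalacturonan after 4 M NaOH despite ester removal. Since that varies between labs, run LM19 beside it for unesterified homogalacturonan. Cover every taxon, as the evidence is strongest for one spikemoss and many lineages are untested. Pilot your hemicellulose antibodies on CDTA too.

Score an epitope as present if either extract gives genuine signal. Confirm surprises by checking that they fade with increasing doses of a polymer-specific enzyme, against buffer controls. Record extractability separately as NaOH signal / (CDTA signal + NaOH signal), from unsaturated spots at equal starting wall mass.

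Leave double negatives as unknown until you have checked labeled sections and sugars in the walls, extracts and residue. Then run both models and report whether the inferred changes agree.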